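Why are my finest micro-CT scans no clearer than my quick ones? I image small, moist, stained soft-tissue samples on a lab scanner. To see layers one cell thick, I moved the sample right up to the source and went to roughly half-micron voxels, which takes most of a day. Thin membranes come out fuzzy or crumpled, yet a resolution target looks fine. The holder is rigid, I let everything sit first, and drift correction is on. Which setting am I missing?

The likely culprit is radiant heat reaching the sample. A solid target tolerates it, but wet membranes can warp while you collect projections. Letting things sit does nothing about heat that keeps arriving, and drift software cannot unwarp them.

The fix is to put a few snug layers of reflective Mylar around the tube, level with the tissue. It reflects heat and is almost transparent to X-rays. Attach it outside the picture and make sure a complete turn is unobstructed.

Use a fresh sample, embedded in just-melted cocoa butter in a straw around 4 mm wide and left to solidify. Don't let the crystals put you off. In ordinary absorption imaging the background is smooth even at half a micron, so try simple thresholding.

After settling, compare same-angle projections several minutes apart, and increase the layers or the distance if anything still creeps. Confirm the membranes histologically, and take confocal images before staining if you need unshrunken dimensions.

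The evidence for Mylar is modest, so try an expendable sample both ways. Do the wrapped run first, because the other may damage it for good.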